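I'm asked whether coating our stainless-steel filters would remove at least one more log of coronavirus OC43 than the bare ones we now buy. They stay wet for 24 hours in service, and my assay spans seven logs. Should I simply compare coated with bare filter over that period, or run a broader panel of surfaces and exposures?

The comparator may well be active, which ordinarily makes a treatment look feeble. Fly larvae carrying a disabled neuronal toxin can be partly impaired, for instance, and so misrepresent normal behaviour. Steel filter can itself strip four to five logs of OC43 in a wet day, masking a coating's activity.

But that misleads only when the comparator is taken to represent no effect. Here bare steel is the actual alternative purchase, and whatever it achieves we already get. My range also leaves room for another log.

I'll do the simple comparison, with triplicate coated and bare specimens, 24 hours wet, and the routine cytotoxicity and neutralisation checks. I'll report bare minus coated log titre as the improvement over our current filter, and judge it against the one-log requirement.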